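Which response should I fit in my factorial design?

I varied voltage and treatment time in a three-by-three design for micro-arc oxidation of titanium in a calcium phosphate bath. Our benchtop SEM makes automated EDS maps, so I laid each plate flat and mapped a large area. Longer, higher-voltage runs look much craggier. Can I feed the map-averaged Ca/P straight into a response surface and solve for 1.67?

I would fit ratios from polished cross-sections instead. Mapping more area reduces noise, but every pixel still views a rough, layered coating from above. That can put Ca/P up to roughly 0.5 above the section value. The offset can change with your settings, which would move the fitted optimum.

After taking diffraction patterns, cut across each plate, set it in conductive resin, grind, and polish through diamond to colloidal silica. Make sure the coating's edge is still there. Using 12 kV and 5,000–10,000×, draw at least three separate lines from metal into resin, at three points per micrometer (ten for thin layers).

Find where titanium has fallen and calcium and phosphorus plateau. Average the last 2 µm before the resin, skipping pores. Shorten that stretch if it includes inner oxide, down to 0.5 µm for a micrometer-thick coating. Each line gives one ratio, mean Ca at% divided by mean P at%. Adjacent points overlap, so don't count them as replicates.

This approach has only modest validation, so see whether diffraction supports your optimum. Keep the maps in your report, as wet polishing may leach calcium salts.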